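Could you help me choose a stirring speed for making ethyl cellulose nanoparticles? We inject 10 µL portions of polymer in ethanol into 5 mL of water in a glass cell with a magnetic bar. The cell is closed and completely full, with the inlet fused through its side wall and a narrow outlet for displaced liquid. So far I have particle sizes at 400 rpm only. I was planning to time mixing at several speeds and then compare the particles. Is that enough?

Yes, a speed series is the right experiment. It would fall short if you were dripping through air, where a few centimetres of fall can shorten mixing as much as doubling the speed, or more, provided the stirring is strong enough. Height and speed then have to be tested together. Your cell is full and fed through a fixed side inlet, so nothing falls and there is no height to vary.

1. Choose at least three speeds, such as 200, 400 and 800 rpm, and confirm that the bar turns steadily at each. Keep the bar, temperature, injection volume and injection rate the same.
2. Illuminate the cell from the rear. If its walls are curved, immerse it in a flat-walled tank of water to reduce reflections.
3. Fill it with acidified methyl red and thymol blue solution. Prime the inlet, then inject one 10 µL portion containing just enough base to match the acid.
4. Capture each injection at 240 frames per second, continuing until the colour has stopped changing. Make at least four runs per speed, refilling each time.
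5. Using the same image region throughout, follow the standard deviation of normalised green intensity. Take its mean over the final ten frames as the mixed state, and report the time needed to get 95% of the way there.
6. Plot time against speed with every replicate shown. Read values from that curve instead of assuming inverse proportionality, and leave speeds unranked if their difference is within the scatter.
7. Prepare particles at each speed with your normal injection schedule, and determine their size, polydispersity and yield.

Choose the speed that meets your size specification with acceptable recovery, even if another mixes sooner. Repeat the timing if you later change the cell, solvent or injection rate.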